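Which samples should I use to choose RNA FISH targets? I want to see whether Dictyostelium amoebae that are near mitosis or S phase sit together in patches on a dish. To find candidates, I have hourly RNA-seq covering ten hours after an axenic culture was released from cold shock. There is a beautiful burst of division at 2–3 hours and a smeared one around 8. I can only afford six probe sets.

Choose genes that peak at about 5–7 hours and are significantly higher then than at 3 hours, leaving 0–2 hours out. Your beautiful burst poorly reflects normal M/S expression, and the transcripts come before visible division. Growth genes are already peaking at 3 hours, so probes chosen there could light up G2 cells instead.

Those hours are provisional. Before ordering, check that your candidates overlap M/S markers from unsynchronized cells, then test the probes alongside a PCNA reporter. Expect some late-G2 cells to stain as well.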